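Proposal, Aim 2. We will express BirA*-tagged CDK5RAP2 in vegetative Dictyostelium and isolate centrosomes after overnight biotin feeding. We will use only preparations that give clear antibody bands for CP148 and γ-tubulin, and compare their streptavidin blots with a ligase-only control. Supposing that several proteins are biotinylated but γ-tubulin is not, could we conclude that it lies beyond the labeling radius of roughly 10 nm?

Review. Most readers will worry that γ-tubulin could wash off during isolation, but your antibody criterion takes care of that.

My concern is that the inference rests on a missing response, when targets may differ in their capacity to respond. Such tests overlook the unresponsive ones, however often they are repeated. When mild Newcastle disease vaccine vectors are measured by visible injury to cultured cells, for example, lines that show little injury give falsely low counts despite being infected.

In your experiment, nearness is the infection and biotinylation is the visible injury. A protein that resists labeling would seem farther off than it is, and you might propose a gap in the structure that doesn't exist.

For this protein, there is more than analogy to go on. Dictyostelium γ-tubulin is scarcely labeled even with the ligase fused to it, while the same fusion strongly labels CDK5RAP2 and CP148. The evidence is qualitative and the chemical reason unproven, but how readily a protein takes biotin can evidently outrank how close it is.

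Please drop the distance claim and add the reciprocal experiment, with γ-tubulin as bait. Expect a strong CDK5RAP2 band, a weak fusion band and little or nothing from endogenous γ-tubulin. Report that pattern as support for proximity, with γ-tubulin probably a poor substrate.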